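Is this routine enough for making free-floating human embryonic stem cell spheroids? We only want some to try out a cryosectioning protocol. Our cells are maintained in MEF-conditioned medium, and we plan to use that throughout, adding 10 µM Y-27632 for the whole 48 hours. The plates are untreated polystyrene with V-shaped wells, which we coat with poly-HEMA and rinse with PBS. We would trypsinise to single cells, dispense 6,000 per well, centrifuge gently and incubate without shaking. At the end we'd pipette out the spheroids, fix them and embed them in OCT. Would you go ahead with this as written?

The first issue is survival, because dissociated human embryonic stem cells die readily. Y-27632 at 10 µM is the usual protection, and centrifugation into a V-shaped well brings the cells into contact within minutes. Keeping the inhibitor for 48 hours may affect compaction somewhat, but should not prevent aggregation.

Attachment is the next possibility. Conditioned medium contains matrix proteins that could adsorb to bare polystyrene, even when it is untreated, and let the cells spread. Here the poly-HEMA coating suppresses that adsorption, so adhesion between cells should win. Rinsing with PBS does not dissolve a dried coating.

Size determines whether the spheroids will be healthy and manageable. At roughly one to two picolitres per cell, 6,000 cells occupy 6 to 12 nanolitres, equivalent to a sphere about 230 to 280 micrometres across. Loose packing and some growth might bring that to 300 or 400 micrometres. The centre would then lie within about 200 micrometres of the medium, making substantial necrosis unlikely over two days. A typical 100 microlitres per well is ample for so few cells, so shaking is unnecessary. Spheroids of that size can be pipetted, fix quickly and should each yield a few dozen 10 micrometre sections. Any early differentiation is irrelevant to a sectioning trial.

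This is a routine method that is very likely to give suitable spheroids, and it can go ahead as written.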